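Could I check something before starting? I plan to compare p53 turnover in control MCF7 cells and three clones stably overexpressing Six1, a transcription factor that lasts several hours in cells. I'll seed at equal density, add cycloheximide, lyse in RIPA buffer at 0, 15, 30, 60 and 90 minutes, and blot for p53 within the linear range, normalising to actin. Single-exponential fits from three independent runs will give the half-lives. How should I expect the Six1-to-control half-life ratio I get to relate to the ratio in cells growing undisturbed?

Cycloheximide stops synthesis of Six1 along with everything else, so my first thought is whether your overexpressing cells stay overexpressing throughout the chase. If Six1 disappeared within minutes, the lines could converge while you were measuring them, and the ratio would be pulled towards one.

The timescales are on your side, though. Taking "several hours" as a half-life of roughly four hours, about 92% of the Six1 would remain at 30 minutes and about 77% at 90. Endogenous Six1 in the controls will be decaying too, so the fold difference between the lines should barely move. Wild-type p53 in unstressed cells typically has a half-life of roughly 20 to 40 minutes, which means that most of the decay determining your fits occurs in the first hour, when Six1 is still near its starting level. There simply isn't time to lose the difference you engineered.

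Your sampling suits that half-life, covering roughly two to four halvings, and actin will be effectively constant over the period. Any general effects of blocking translation apply to both sets of cells, so they should matter less for the ratio than for the absolute half-lives.

I'd go ahead as planned. Expect your Six1-to-control ratio to be about the same as in undisturbed cells, within the scatter of the blots: if Six1 halves the lifetime of p53, you should measure roughly 0.5.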